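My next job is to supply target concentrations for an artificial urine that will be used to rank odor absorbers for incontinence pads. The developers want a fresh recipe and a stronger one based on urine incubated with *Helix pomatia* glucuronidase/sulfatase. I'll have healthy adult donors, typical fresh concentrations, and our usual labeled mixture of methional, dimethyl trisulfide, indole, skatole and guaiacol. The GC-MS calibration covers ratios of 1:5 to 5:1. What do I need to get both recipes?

I must measure a treated pilot before fixing the spikes. Judging by functional groups, I would leave the methional and dimethyl trisulfide standards alone, since neither compound has an obvious conjugation site. Yet treatment typically lifts both ten- to fifteenfold. Our usual spike per milliliter would probably put them beyond 5:1, and the absorbers would be ranked against a recipe built on extrapolation.

1. I'll set up one urine three ways: fresh, with enzyme, and incubated without enzyme. A fourth vessel gets enzyme and buffer alone.

2. My first try at a separate treated mixture will be expected fresh concentration × urine aliquot volume × expected rise. I'll use 12 for the two sulfur compounds, 3 for skatole, and 600 for indole and guaiacol. Fresh urine keeps the usual mixture.

3. For treatment, I'll hold 10 mL of urine, 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme (over 100,000 glucuronidase units/mL) at 37 °C for 15 hours. The fresh aliquot is 50 mL.

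4. I'll add standards and dichloromethane (10 mL treated, 25 mL fresh), stir for 30 minutes, and isolate by solvent-assisted flavor evaporation at 50 °C. After re-extracting the fresh aqueous distillate with dichloromethane, I'll dry the extracts and reduce them to 100–200 µL for GC-MS.

5. Spikes that give ratios within calibration stay, and the rest get adjusted and rerun. An enzyme-free rise calls for a correction or a shorter incubation, and a high blank calls for subtraction or another enzyme. A rise in treated urine alone needs neither.

6. I'll then run the donors, reserving urine for repeats, since treated levels differ about two- to twentyfold between people, depending on the compound.

I'll build both recipes from in-range readings and describe the stronger one's extra sulfur odorants as released or formed by treatment.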